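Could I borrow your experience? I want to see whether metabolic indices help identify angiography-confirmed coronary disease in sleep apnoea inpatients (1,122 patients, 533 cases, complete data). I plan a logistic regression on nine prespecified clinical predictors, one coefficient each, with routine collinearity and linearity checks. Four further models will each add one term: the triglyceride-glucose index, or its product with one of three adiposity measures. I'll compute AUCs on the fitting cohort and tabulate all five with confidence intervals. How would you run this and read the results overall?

On its face, a higher AUC means the index helps identify disease. Scoring the patients you fitted on does reward noise, so could that manufacture a gain? You have 533 cases for ten prespecified coefficients, over fifty each. I'd estimate optimism at roughly 0.01, mostly shared by all five models, with one useless term adding around 0.001. That is too little to mimic a worthwhile improvement.

I'd run it as planned, compare each extension with the base model by likelihood-ratio test, and report AUC differences with paired bootstrap intervals, since overlap between separate intervals is misleading. A few thousandths means little practical benefit, while a gain of 0.02 or more can be read as real added discrimination in this population.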